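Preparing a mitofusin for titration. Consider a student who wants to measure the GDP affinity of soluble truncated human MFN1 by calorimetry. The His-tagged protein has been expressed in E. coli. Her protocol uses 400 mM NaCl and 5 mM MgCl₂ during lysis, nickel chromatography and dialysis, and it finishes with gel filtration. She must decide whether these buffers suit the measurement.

Her buffers are suitable. Carryover of host nucleotide is a problem for truncated MFN2, whose slow GDP release and persistent dimers call for magnesium-free purification in 1 M NaCl, followed by dialysis at 800 mM. This student's protein is MFN1, which releases GDP much faster and needs no such treatment. She should purify it as written, gel-filter it into her calorimetry buffer, and dissolve the GDP in that same buffer with the pH matched. She can then titrate, subtract the heat of dilution, and fit the binding curve normally.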